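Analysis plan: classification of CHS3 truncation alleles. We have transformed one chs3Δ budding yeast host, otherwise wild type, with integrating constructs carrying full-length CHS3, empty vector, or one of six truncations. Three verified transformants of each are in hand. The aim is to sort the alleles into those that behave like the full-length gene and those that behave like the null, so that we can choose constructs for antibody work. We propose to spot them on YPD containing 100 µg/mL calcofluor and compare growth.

The assay will proceed on YPD as proposed. That medium becomes unreliable when the goal is to detect a modest return of chitin in strains carrying different trafficking mutations. There, 50 µg/mL can miss partial suppressors, while 100 µg/mL can inhibit a mutant whose chitin has not risen, so neutral-buffered synthetic complete medium at about 50 µg/mL is preferable. Our strains share one host and differ only in their CHS3 construct. Any general dye sensitivity of the host is common to them all, and the contrast we need is large.

We will spot tenfold dilutions of each transformant on YPD with and without dye, placing the full-length and empty-vector controls on every plate. Plates will be incubated at 30°C and photographed on days two and three. They will count as valid if the dye strongly inhibits the full-length control and spares the empty-vector control.

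An allele will be called functional if all three transformants resemble the full-length control, and null-like if they resemble the vector. Other patterns will be reported as unclassified. A null-like call will not be taken to mean zero activity.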